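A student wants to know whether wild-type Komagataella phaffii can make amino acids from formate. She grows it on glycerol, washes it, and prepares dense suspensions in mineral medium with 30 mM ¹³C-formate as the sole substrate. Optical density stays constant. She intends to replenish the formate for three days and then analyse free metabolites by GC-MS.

These non-growing cells must get all their energy from the tracer itself.

**Question 1. Why could her three-day sample mislead her?**

Oxidising formate provides just one NADH, while assimilating it takes ATP and reducing power. The cells probably starve even with fresh additions. As assimilation stalls, unlabelled biomass carbon dilutes the free pools, so enrichment can peak and then fall. Methionine may hold its label, but most pools are likely to understate assimilation by day three.

**Question 2. When should she collect cells?**

Her main harvest belongs at about 24 hours, while formate is still being used. At every top-up, 5 to 12 hours apart, she should measure what remains and calculate:

Consumption = (concentration after the last feed − current concentration) / (elapsed time × cell density).

A sharp drop means she should harvest immediately. If she can afford more samples, one at 2 hours shows where label enters, and one at 72 hours measures any loss. That check is useful because the evidence for the timing is thin, and another preculture could shift it.

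**Question 3. How does she establish that formate was incorporated?**

She runs replicates alongside cultures given unlabelled formate. She quenches samples in 60% methanol at about −27 °C, filters quickly, and extracts in hot 75% ethanol. After correcting peak areas for natural isotopes other than the metabolite's own carbons, she divides each isotopologue's area by their sum. Labelling is the control's M+0 fraction, the share with no heavy carbon, minus the sample's.

She keeps only fragments whose controls match theory within 5%, and accepts only drops exceeding both that measured error and replicate scatter. She examines serine and methionine first. Label in fragments lacking the carboxyl carbon supports direct incorporation, whereas label confined to the carboxyl carbon could be refixed ¹³CO₂.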